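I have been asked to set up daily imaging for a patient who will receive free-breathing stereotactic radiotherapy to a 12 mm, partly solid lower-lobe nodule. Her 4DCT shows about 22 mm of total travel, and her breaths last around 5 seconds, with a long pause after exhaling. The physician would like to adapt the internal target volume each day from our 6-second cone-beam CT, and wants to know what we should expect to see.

I will recommend a scan of about 60 seconds, with the internal target volume still defined on 4DCT.

The fast image may show much less than her nodule's real path. In a lung phantom with a solid 2 cm sphere and large, exhale-weighted motion, the contourable envelope can collapse to little more than the sphere, losing about two-thirds of the volume. The briefly occupied positions probably contribute too few projections. For a patient this is a risk, and I cannot predict its size. Her amplitude is about 11 mm from center, near the phantom's transition at 10 to 15 mm, and a smaller, fainter nodule might well cross over sooner.

These are the steps I need.

1. I will load a phantom with our smallest target, as faint as hers if possible, and run our largest exhale-weighted motion.
2. I will take three fast scans and one slow scan, and register them on the phantom body.
3. A colleague will contour them blind at our usual threshold and a lower one. A starting recipe is −600 HU, with editing at level −375 HU and width 625 HU, although it may not suit a faint nodule.
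4. I will compare the contours with the known path. If only the lower threshold recovers it, we revise and validate our contouring. If only the slow scan does, I retest at smaller amplitudes.
5. At treatment, I will register her slow scan on stable anatomy and compare it with the 4DCT maximum intensity projection. Its close agreement is known for regular phantom motion, so I still need to check it in her.

The price is about a minute and some imaging dose. I will tell the physician that a compact outline on a fast scan would not prove reduced motion, and that we should never shrink her volume on that image alone.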